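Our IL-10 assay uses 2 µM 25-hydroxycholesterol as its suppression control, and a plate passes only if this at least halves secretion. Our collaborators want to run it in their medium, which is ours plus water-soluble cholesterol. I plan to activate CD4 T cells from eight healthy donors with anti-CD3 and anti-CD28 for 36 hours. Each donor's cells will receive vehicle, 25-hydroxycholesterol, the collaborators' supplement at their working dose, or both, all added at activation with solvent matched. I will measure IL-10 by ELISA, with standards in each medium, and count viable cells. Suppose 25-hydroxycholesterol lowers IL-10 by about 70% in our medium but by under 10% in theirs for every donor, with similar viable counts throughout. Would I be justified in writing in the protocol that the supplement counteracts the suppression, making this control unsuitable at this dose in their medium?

Water-soluble cholesterol is usually cholesterol carried in methyl-β-cyclodextrin, which gives the supplement more than one way to interfere. The cholesterol could replenish cells whose sterol synthesis has been shut down by 25-hydroxycholesterol, or the carrier could bind the oxysterol and keep it from acting. Your four groups cannot separate those explanations. Does your sentence depend on separating them? It names the supplement as a whole, which is what your collaborators will use, and the control would fail their plates either way. A carrier-only group would not change that instruction.

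A measurement artefact would matter more. The supplement might alter how the ELISA detects IL-10, but standards prepared in each medium account for that. The fall in your medium might reflect dying cells, with cholesterol merely keeping them alive, but similar viable counts make that an implausible source of a 70% drop. Solvent is matched, and the media differ only by the supplement, so there is no other ingredient to blame.

The supplement could also shift IL-10 secretion by itself. Your supplement-only group covers this, because it lets you calculate suppression against the proper baseline in each medium. It would also make it obvious if secretion had fallen too low to measure a further decrease. With measurable secretion, a reduction of under 10% means that the control has lost nearly all its effect. Donors can differ widely in IL-10 output, but each serves as their own comparison, and all eight show the same pattern. Nor is this a borderline call, since the pass mark is 50% and their medium misses it by more than forty percentage points.

On those results I would be confident putting your sentence in the protocol, with no further experiments. The supplement at their working dose counteracts suppression by 2 µM 25-hydroxycholesterol in this 36-hour assay, making that control unsuitable at that dose in their medium.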